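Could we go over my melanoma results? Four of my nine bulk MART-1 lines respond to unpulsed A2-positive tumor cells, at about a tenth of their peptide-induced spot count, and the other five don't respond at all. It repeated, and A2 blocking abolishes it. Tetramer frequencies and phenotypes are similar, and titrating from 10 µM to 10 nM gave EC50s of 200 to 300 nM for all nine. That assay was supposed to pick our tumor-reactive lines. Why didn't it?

Most likely, a high-avidity minority recognizes the tumor, while the EC50 reflects the low-avidity majority. A subset making a tenth of the spots barely shifts the midpoint, and could still be fully active at 10 nM, where your titration stopped.

Look at your raw 10 nM counts: the four reactive lines should sit further above their blanks. Then extend the titration to 1 pM, with more cells in the low-dose wells and matching blanks. Use native peptide, since cells raised on the anchor-modified analogue may recognize it poorly. Compare the lowest dose reproducibly giving twice background. Bigger responses or cleaner blanks also lower that endpoint, so check backgrounds and scale each curve to its maximum, per cell plated.

If a low-dose shoulder still separates the four from the five, select on that. If not, sort CD137-positive cells after overnight tumor contact and titrate those separately. Meanwhile, keep your four, because A2-blockable tumor recognition is the better selection test.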